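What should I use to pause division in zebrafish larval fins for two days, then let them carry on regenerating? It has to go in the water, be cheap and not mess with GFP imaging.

I'd use hydroxyurea. It is cheap, dissolves straight into E3, is not fluorescent, and stalls DNA synthesis in a way that reverses on washout. Two days is a long block, though, so expect some cell death and check that your larvae really do recover.

Start with a pilot at 0, 5, 10, 20 and 50 mM, with about fifteen larvae each. My first bet would be 20 mM, which is 1.5 mg/ml. Make it fresh, check the pH and replace it daily, because it degrades in water. Amputate at 2 dpf, allow an hour for the wound to close, then treat at 28.5°C. To release, rinse three times and move the larvae to a clean dish. Recovery will take you past 5 dpf, so you will probably need feeding and animal approval. Hydroxyurea is teratogenic, so wear gloves and collect the waste.

Check the block with a one-hour EdU pulse, around 500 µM, at 24 and 48 hours with the drug still present, then again a day after washout. Phospho-histone H3 staining also works. Fin length alone can mislead, since cell migration and spreading produce some outgrowth without division. Choose the lowest dose that removes most labelling and lets it return, without oedema or a ragged fin. Compare regrowth three days after washout with untreated amputated siblings, and include treated uncut larvae to reveal general toxicity.

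If the block is leaky, the established embryo combination is 20 mM hydroxyurea with 150 µM aphidicolin, although it costs much more and needs a DMSO control. If division stops but never resumes, lower the dose or shorten treatment to 24 hours. I'd avoid nocodazole, which also disrupts migration and is poorly tolerated for that long.

Live GFP imaging should be unaffected, but the copper in the EdU click reaction quenches GFP, so image first or stain afterwards with an anti-GFP antibody.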